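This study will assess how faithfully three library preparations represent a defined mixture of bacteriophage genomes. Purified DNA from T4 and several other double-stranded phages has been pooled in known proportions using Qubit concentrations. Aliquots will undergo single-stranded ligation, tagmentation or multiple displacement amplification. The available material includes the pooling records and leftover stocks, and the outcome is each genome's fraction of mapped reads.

Input proportions will be corrected before any preparation is scored. Qubit appears to understate glucosylated, hydroxymethylated DNA about threefold, so nominal proportions would penalize a method that recovers T4 well and could flatter one that loses it.

We will measure every stock, cleared of RNA and free nucleotides, by absorbance and fluorescence. Its factor k will be its absorbance-to-fluorescence concentration ratio divided by the typical ratio for unmodified stocks. Default values will be 3 for T4 and 1 for ordinary DNA. Each reference share will equal k times the Qubit mass, divided by the sum of those products across the pool.

Where T4 is a minor component, we anticipate roughly two to three and a half times its nominal share after ligation. An excess matching the correction will be attributed to quantification. We anticipate a smaller share after tagmentation and near disappearance after displacement amplification.

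The correction has limited support and may overpredict recovery. Residual bias will therefore be assessed in absorbance-balanced pools containing either wild-type T4 or a less modified counterpart, with no factor applied.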